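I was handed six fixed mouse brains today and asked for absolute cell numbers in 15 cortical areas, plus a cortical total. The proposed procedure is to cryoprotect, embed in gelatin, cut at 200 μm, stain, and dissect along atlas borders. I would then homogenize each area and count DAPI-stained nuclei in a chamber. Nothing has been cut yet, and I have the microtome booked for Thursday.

My first thought was to section everything and add up the areas. But that would tell me how many nuclei reached the homogenizers, and I need to know how many were in the cortex. After so much cutting and transferring, the sum can be 25-30% low. Skipping washes and collecting every visible scrap won't guarantee recovery, and consistent aliquots will only show that I sampled consistently. Blade damage explains just a few percent, so I can't calculate my way out either.

I therefore need to set aside half of each brain before Thursday.

1. I'll dissect the cortex whole from one hemisphere per mouse and count it unsectioned.
2. I'll section the other side and pool its pieces by area. Both sides need identical outer limits and the same rule for white matter, or I'll mistake an anatomical difference for loss.
3. I'll homogenize each area in a known volume, 500 μl with DAPI, and sample straight from the homogenizer.
4. For every mouse, I'll calculate F = intact total / sum of its 15 areas.
5. I'll multiply that mouse's areas by its own F and only then average across mice. Raw counts and factors will go in the report too.

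I expect factors around 1.4, although that figure has little evidence behind it and my own measurements take priority. If I ruin an intact sample, I'll borrow 1.4 for that animal, flag the result as an estimate, and allow at least 1.25-1.6.

How will I know it worked? The six factors should be similar, and my intact totals should agree with independent counts that define cortex as I do. Corrected sums matching intact totals will prove nothing, since I forced them to match.

I should also state that I'm assuming symmetric hemispheres and equal proportional loss across areas and cell types. Each area's percentage will stay the same, and any selective loss will remain uncorrected.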